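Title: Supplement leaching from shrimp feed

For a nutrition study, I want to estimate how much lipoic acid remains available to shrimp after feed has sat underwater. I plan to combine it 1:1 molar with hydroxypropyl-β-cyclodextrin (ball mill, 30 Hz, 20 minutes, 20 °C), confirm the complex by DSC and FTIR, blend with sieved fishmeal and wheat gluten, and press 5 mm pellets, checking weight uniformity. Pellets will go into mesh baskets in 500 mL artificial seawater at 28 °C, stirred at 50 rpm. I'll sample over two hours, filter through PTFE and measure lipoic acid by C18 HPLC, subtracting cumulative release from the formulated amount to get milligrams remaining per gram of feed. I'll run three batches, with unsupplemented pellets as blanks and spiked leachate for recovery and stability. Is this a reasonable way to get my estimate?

Subtracting release from the formulated amount assumes that everything weighed in survives manufacture, and that whatever does not appear in the water remains as intact lipoic acid.

The water measurements look well supported. Unsupplemented pellets reveal interfering fishmeal peaks, while spiked leachate carried through the procedure checks filter losses and degradation in seawater. Cyclodextrin should not hide the analyte, because the complex is reversible and should dissociate during chromatography. Saturation is unlikely with a few pellets in 500 mL, since lipoic acid is ionised at seawater pH. Gentle stirring will not reproduce shrimp handling the feed, but it suits a defined soaking test.

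The starting amount is less secure. Lipoic acid has a strained disulfide ring that can open and polymerise with heat, light or mechanical stress, and it melts at roughly 60 °C. A nominal milling temperature of 20 °C does not exclude hotter impact sites at 30 Hz. Cyclodextrin may protect it, but only once inclusion has occurred. Disappearance of the melting peak in DSC could reflect complexation, amorphisation or polymerisation, and FTIR is unlikely to quantify surviving monomer. Exchange with protein thiols in the feed could consume more, particularly after wetting.

None of the controls captures these losses. The spike never passes through the mill or pellet, uniform weight does not establish content, and three batches could share the same loss. Any lipoic acid destroyed or covalently bound would be counted as remaining available, so a damaged formulation could appear to retain the supplement especially well.

The plan should go ahead with one change, which is to measure intact lipoic acid directly in unsoaked pellets and in pellets retrieved at the chosen soaking times. A cool, light-protected, non-reducing extraction, checked with spiked feed, would give the remaining amount by HPLC, leaving the leachate to check the balance. The extent of processing loss is uncertain, but there is good reason to expect that subtraction alone risks overstating what the shrimp receive.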